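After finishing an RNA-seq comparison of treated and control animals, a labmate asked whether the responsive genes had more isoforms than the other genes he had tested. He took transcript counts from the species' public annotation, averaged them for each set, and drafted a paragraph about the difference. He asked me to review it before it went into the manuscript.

I asked to see the count distribution for the whole annotation first. Some annotations appear to stop at a technical maximum, as Ensembl's Atlantic salmon release 112 does at ten. Such a limit would most understate the set richest in isoforms. If his distribution ends sharply, he should treat its top value as a lower bound, report how much of each set reaches it, and leave those genes out of both means. His paragraph would then describe only genes beneath that maximum. A gradually fading tail would let his averages stand.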